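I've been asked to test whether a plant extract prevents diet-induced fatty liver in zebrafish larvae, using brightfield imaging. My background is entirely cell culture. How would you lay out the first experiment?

I'd run a small pilot to establish the diet effect and a tolerated dose, using Oil Red O staining as your brightfield readout. Arrange animal approval and feeding training first.

- Test roughly 1, 3, 10, 30 and 100 µg/mL extract for 48 to 72 hours, watching survival, swimming and feeding. Keep DMSO at or below 0.1%.
- From 5 to 13 days post fertilization, compare plain food, food with 4% cholesterol, and cholesterol food plus two tolerated doses. Match vehicle throughout, and add ezetimibe as a positive control if possible.
- Use three containers of 20 larvae per group, in about 100 to 200 mL at 28°C. Feed equal rations twice daily, and renew water and extract daily.
- Fast all groups in clean water for about 48 hours. Cholesterol-fed livers darken with fat more consistently by then than after an overnight fast. Check that plain-food livers stay clear, since starvation itself can cause fatty liver.
- Fix in 4% paraformaldehyde and stain all groups together. Photograph the left side at fixed settings and score the livers blind.

Treat each container as you would a culture well, so it is your replicate, then repeat with independent clutches. Check gut filling after meals and measure body length, because an extract that suppresses eating will look protective.

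Unstained liver darkness after the same fast is an alternative if you need live imaging, but validate it against staining, especially with a colored extract. If the diet controls don't separate clearly, compare 0, 24 and 48 hours of fasting in your strain, then extend feeding if needed before judging the extract.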